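Deleting a fungal sensor is supposed to reveal whether the fungicide fludioxonil signals through it. At modest doses the deletion silences the response, but at very large ones an unexplained bypass switches the pathway on anyway, and the sensor is undervalued.

My other reading covered protein-destroying drugs that recruit two enzymes. Disabling one recruiting arm may cost no potency, probably because the altered compound reaches higher cellular levels and uses the surviving arm. Both tests leave another road open.

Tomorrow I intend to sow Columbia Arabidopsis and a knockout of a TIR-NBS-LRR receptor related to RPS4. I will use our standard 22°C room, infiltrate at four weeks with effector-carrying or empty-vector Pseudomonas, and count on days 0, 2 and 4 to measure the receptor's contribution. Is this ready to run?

I am also closing one road and counting only arrivals, which hides any diversion. With my receptor as the sensor and other resistance genes as the bypass, I risk underestimating it.

RPS4 sets the precedent. Its Columbia knockout can look fully resistant at 22°C, partly through SNC1, and fully susceptible at 24°C. Evidence across labs is mixed, and my receptor may differ, so I need a pilot first. I will grow and infect at both temperatures, logging at leaf height with humidity and light fixed. Wherever wild type remains resistant, I will compare protection between genotypes, and repeat any difference before choosing my conditions.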